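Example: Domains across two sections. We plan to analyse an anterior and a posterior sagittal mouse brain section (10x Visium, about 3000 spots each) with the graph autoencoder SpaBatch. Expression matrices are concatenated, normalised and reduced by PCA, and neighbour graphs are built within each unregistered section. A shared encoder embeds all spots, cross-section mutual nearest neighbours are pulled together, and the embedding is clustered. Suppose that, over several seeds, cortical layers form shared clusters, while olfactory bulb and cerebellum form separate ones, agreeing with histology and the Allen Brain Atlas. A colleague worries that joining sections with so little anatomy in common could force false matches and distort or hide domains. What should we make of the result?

The spatial graphs are built within each section, so the lack of registration creates no false physical neighbours. The sections are linked through expression, and a pair is pulled together only when each spot is among the other's closest matches. A region with no counterpart can therefore remain largely unpaired, although mutual matching can still make occasional mistakes.

For those mistakes to matter, they would have to be numerous enough to draw unrelated tissues into one cluster or erase real boundaries. Olfactory bulb and cerebellum provide a good test, because each occurs in only one section and both are rich in small granule neurons. They remain separate. Meanwhile the cortex, which really does span both sections, joins up while retaining its layers. The pattern holds across seeds and agrees with histology and the atlas, neither of which drove the clustering.

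The distortion that the colleague fears has not appeared in these domains. We should accept the map as a successful integration that aligns shared cortical layers and preserves the structures unique to each section.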